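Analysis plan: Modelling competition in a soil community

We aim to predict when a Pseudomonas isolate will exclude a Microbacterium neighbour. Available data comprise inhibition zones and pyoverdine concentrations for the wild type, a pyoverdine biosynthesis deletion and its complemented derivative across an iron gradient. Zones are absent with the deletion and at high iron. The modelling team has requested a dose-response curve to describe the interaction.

The usual first move would be to fit zone size against pyoverdine concentration. We will defer that fit, because genotype and iron both act through one pathway. A second antimicrobial dependent on that pathway would rise and fall with pyoverdine, giving a convincing curve that assigns its potency to the wrong compound.

The primary analysis will instead use HPLC-verified pyoverdine, applied to Microbacterium on the original agar over a range covering wild-type production. Solvent and iron-saturated preparations will serve as controls. We will compare inhibition at the natural concentration with that caused by the producer.

The secondary analysis will seek conditions in which pyoverdine remains abundant while antagonism disappears. It will cover several low-iron media and any inactive mutants, with extracts compared on a common agar to hold indicator sensitivity constant.

Pyoverdine will enter the model as the inhibitor only if realistic doses reproduce the zones and activity accompanies it during purification. Otherwise, we will model an unidentified activity requiring the gene and low iron, and assay culture fractions to locate it before supplying a concentration-based curve.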